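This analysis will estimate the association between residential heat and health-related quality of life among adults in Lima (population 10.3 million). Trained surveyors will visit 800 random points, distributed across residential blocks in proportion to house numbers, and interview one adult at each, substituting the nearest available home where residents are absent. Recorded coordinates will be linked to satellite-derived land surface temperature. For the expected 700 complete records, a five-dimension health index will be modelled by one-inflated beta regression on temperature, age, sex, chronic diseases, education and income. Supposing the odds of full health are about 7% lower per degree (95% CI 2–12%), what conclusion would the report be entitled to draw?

The report may conclude that adults living in hotter parts of Lima are less likely to report full health than adults of similar age, sex, chronic disease status, education and income in cooler parts. The estimate concerns odds per degree of land surface temperature, and a single survey will not establish that heat causes the difference.

Similarity between neighbours could make the interval too narrow, but the variance would have to be roughly 1.8 times larger for it to include no association. That is unlikely with this design. One adult is interviewed at each independently drawn point, so respondents will typically live hundreds of metres apart and seldom share a block. Self-rated health varies mostly between individuals, and income and education already account for much of what neighbours share. As a rough illustration, a residual correlation of 0.01 to 0.02 within areas of 20 respondents would widen the interval by at most about 10 to 20%, still excluding no association. The result will therefore be reported as an adjusted odds ratio of 0.93 per degree (95% CI 0.88–0.98).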